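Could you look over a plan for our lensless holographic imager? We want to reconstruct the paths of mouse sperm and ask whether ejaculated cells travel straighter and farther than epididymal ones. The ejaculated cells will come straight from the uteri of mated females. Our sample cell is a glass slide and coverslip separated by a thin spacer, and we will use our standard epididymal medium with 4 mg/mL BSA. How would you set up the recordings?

Most people would load both samples into the existing cell and trust the BSA to keep them swimming. That serves for epididymal sperm, but most fresh uterine sperm attach to glass by the head even with albumin present. Your reconstruction would show them making almost no progress, and filtering those tracks out would leave a selected subset.

Coat both glass faces with 0.5% (w/v) agarose in purified water and let them dry overnight. This permits tracking of both kinds of sperm at a depth of about 20 µm, though you will need to see how well it frees them in your cell.

Load halves of one fresh uterine flush into coated and uncoated cells with identical spacers. Under an ordinary microscope, examine about 200 motile sperm in each and count those whose tails beat behind a fixed head. Check that the coating leaves the beat just as lively and gives clean holograms.

Once few cells attach, use that surface and spacer for both groups, and report attachment with the path measurements.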